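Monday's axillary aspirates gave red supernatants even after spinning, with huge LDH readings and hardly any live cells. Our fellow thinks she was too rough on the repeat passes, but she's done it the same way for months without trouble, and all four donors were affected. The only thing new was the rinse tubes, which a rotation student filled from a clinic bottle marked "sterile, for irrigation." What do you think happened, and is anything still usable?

That bottle was almost certainly sterile water, which is packaged much like irrigation saline. Hypotonic lysis explains all three findings across four donors far better than your fellow's technique. Read the full label, or check the conductivity or osmolality of a leftover tube.

- Flow, functional and single-cell assays are lost, as any survivors will be unrepresentative.
- Supernatants are now haemolysed lysates. Freeze them for exploratory work, but exclude them from your main protein comparisons.
- Pellets may still give useful DNA if frozen promptly, though RNA is doubtful.
- Smears, cores or passes that bypassed those tubes should be fine.

Pull the remaining tubes from that batch and replace them with labelled aliquots of PBS or your usual medium, checked by a second person. If you need live cells, you'll have to resample.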